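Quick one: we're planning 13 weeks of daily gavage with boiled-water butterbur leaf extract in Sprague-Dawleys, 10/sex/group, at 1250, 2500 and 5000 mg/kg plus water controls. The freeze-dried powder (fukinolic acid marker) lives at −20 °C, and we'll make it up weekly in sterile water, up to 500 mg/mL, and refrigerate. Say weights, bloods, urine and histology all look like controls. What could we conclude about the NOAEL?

A clean result is only informative if the rats received the intended material, so I would first consider the week in water. Fukinolic acid is a catechol-containing ester that can oxidise or hydrolyse, and a 500 mg/mL preparation could settle. However, the material has already survived boiling, and refrigeration slows both reactions considerably. It would take substantial loss or uneven dosing to change the conclusion, and neither is especially likely with cold, dark storage and thorough mixing. The usual concentration, homogeneity and day-seven marker checks would document this. Your top dose needs 10 mL/kg, which is a normal aqueous gavage volume.

The more specific concern is that butterbur can contain pyrrolizidine alkaloids, which injure the liver and can be genotoxic carcinogens. Hot water can extract them, particularly as N-oxides, and fukinolic acid tells you nothing about their level. Rats are susceptible, though, so a dose sufficient to cause subchronic liver injury should show up in 13 weeks of exposure with histology and clinical chemistry. Normal findings would be real evidence against that injury. They would not exclude a long-term cancer risk or cover a lot with more alkaloid, so I would measure the alkaloids in this batch. That limits how far you can extrapolate without changing the study's NOAEL.

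If everything matches controls, you could conclude that the NOAEL is 5000 mg/kg/day in both sexes, the highest dose tested, for this extract given orally to Sprague-Dawley rats for 13 weeks. No target organ or LOAEL would have been identified, and the threshold for adverse effects could be higher. Express the dose as freeze-dried extract, give its marker and alkaloid content, and keep the claim to subchronic toxicity of this preparation.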